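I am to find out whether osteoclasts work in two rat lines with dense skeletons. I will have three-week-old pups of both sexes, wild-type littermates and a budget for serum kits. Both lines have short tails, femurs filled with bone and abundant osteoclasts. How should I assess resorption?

Genetic background is the obvious worry, but littermates cover that. What bothers me is that my groups differ in how much tissue could contribute to a signal. Whenever a score rises with some incidental trait, the group richer in it looks special. Disease genes seem unusually connected in interaction networks partly because they belong to functions with unusual wiring anyway.

Here, extra bone carrying extra osteoclasts could raise the collagen fragment CTX, and I might pass feeble cells as healthy. For rats that is only a suspicion, but mice whose osteoclasts barely resorb can have about 2.5 times normal serum CTX, probably for this reason.

Dividing by the osteoclast marker TRAcP 5b is unsafe, since the defect may also impair its secretion. I will assay both lines directly, taking spleen precursors from about six mutants and six littermates each, because bone has replaced the marrow. I will differentiate them on bone slices, divide resorbed area by osteoclast counts from parallel wells, and compare genotypes on that.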